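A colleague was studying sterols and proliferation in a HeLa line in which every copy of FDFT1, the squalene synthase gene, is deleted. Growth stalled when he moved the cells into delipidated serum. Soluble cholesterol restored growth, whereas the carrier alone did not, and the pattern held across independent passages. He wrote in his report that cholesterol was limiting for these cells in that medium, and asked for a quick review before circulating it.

His conclusion is sound. Cholesterol rescues become hard to read when synthesis has been turned down with 25-hydroxycholesterol. In that setting, the supplement can restore SREBP-2 target expression, so recovery might reflect the loss of inhibition. One then has to measure those transcripts in the rescued cells before inferring a shortage.

Here the block is a deletion, and no oxysterol was applied. Whatever added cholesterol does to SREBP-2, it cannot bring back squalene synthase, and the cells cannot resume making sterols. There is also no inhibitor for the supplement to neutralise. A qPCR panel to confirm that the block survived would therefore add nothing to this decision.

He should analyse the experiment in the ordinary way. For each passage, he can calculate population doublings as log2(final count divided by starting count), subtract the carrier value from the cholesterol value, and report the mean difference with its confidence interval. His claim is already confined to this line and this medium, so the report can go out with that wording.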